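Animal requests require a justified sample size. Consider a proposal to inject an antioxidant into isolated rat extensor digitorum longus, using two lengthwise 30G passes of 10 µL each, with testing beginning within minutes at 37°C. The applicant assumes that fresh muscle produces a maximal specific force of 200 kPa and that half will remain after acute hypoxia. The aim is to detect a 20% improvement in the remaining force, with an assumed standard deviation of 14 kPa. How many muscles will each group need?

The calculation must begin from the force of an injected control. Two lengthwise passes reduce this muscle's maximal specific force by about 30%, whether or not saline is delivered. A percentage improvement on that lower force is a smaller absolute difference.

First, correct the baseline. Vehicle-injected muscles should begin near 0.7 × 200 = 140 kPa.

Second, apply the challenge. Saline-injected and untreated muscles retain similar fractions after acute hypoxia, so the assumed half still applies and leaves 70 kPa.

Third, express the target in force units. A 20% improvement is a difference, d, of 14 kPa. Starting from fresh muscle would have given 20 kPa.

Fourth, calculate group size. For two independent groups, 80% power and a two-sided significance level of 0.05, a convenient approximation is n = 16s²/d², where s is the standard deviation. With s held at the assumed 14 kPa, n is 16. The uncorrected baseline would have suggested about eight, only half the requirement.

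Fifth, budget for time-matched untreated and needle-only groups. The gap between them measures the entire procedure, and any further gap between needle-only and vehicle measures the fluid. Specify uniform passes and handling for every muscle that receives the needle.

Sixth, define the outcome. Use tetani at 100–200 Hz, because the injection deficit can escape notice at 1 or 60 Hz. Commit to presenting absolute specific force together with the fraction of each muscle's post-injection baseline, since the fraction alone conceals the initial loss.

The application should therefore request about 16 muscles each for antioxidant and identically injected vehicle, add the two procedural control groups, and name antioxidant versus vehicle as the primary comparison.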